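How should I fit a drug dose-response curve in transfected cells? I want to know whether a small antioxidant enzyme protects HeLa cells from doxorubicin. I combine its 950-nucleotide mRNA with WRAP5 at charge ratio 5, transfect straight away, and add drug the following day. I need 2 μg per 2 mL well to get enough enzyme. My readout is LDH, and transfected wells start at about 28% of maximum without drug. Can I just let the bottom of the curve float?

You can fit it that way, but your EC50 would describe cells already injured by transfection. Adjusting the baseline cannot undo any effect of that injury on drug uptake or sensitivity.

Since you cannot reduce the dose, change the age of the complexes. Freshly made WRAP5 particles can be considerably harsher than ones kept assembled in the refrigerator for 30–90 days, which can still express well. Excess free peptide is the suspected, unproven cause.

Use 3 nmol of WRAP5 per microgram of mRNA, adding RNA to peptide in equal volumes of 5% glucose. Let it stand for half an hour, sonicate for five minutes, and leave it at 4 °C for a month. Treat your control mRNA identically.

Experience is limited to a reporter in HeLa cells, so verify this with your transcript. Run stored and same-day complexes on one drug-free plate, and compare enzyme levels on a single blot. At 24 hours, percent toxicity is 100 × (treated − untreated) ÷ (fully lysed − untreated). If storage brings that well below 20% with enough enzyme, repeat your curves with the stored batches.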